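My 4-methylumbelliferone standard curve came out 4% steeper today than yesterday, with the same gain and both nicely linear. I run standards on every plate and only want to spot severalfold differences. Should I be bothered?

No, a 4% change in slope is ordinary day-to-day variation, easily produced by pipetting or small differences in temperature or pH. It is negligible beside severalfold differences, and your standards on each plate already correct for shifts that affect the whole plate. Convert each plate with its own curve and carry on.

It is worth noting the slope each time. I would only look into a jump of more than about 15 to 20% or a steady drift, starting with the buffer pH and a fresh standard stock.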